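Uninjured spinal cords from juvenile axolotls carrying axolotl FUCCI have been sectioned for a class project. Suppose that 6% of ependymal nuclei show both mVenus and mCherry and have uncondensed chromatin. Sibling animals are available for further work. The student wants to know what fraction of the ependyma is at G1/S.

**Is the answer 6%?** Color cannot tell us. This reporter is double-positive at G1/S and again at G2/M through mitosis.

**What separates the groups?** Give siblings EdU until fixation, for somewhat longer than G2 plus M (about 9 hours). Unlabeled double-positives have yet to replicate and are G1/S, while labeled ones are G2/M. If half were unlabeled, G1/S would be 3%.

**What needs checking?** Findings vary among laboratories, so look for both colors in your own mitoses. If mitoses lack EdU, lengthen the pulse.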